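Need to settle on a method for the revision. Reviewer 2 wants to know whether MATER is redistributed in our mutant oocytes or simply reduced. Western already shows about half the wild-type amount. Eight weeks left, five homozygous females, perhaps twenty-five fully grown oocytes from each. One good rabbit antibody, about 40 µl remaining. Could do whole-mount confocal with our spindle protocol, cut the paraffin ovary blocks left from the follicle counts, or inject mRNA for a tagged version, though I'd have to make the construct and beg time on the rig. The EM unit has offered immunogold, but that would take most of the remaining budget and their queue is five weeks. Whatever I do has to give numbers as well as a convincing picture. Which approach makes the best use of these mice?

Cut the paraffin blocks. They cost no mice, and sections expose the whole cytoplasm equally to antibody. In PFA-fixed whole mounts, MATER can form a false cortical rim during an overnight primary or an overnight wait before staining, probably because incompletely fixed protein moves. If your spindle protocol includes either, it could mimic or hide the very redistribution you are testing.

Spend the first week optimizing on 5 µm wild-type sections, starting with citrate retrieval at pH 6 for 20 minutes and primary at 1:200 and 1:500, with a fluorescent secondary. At 1:200 and 50 µl per slide, forty slides use only 10 µl. Then stain at least three, preferably five, age-matched animals per genotype, with both genotypes on each slide and a no-primary control for autofluorescence.

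Image about ten fully grown oocytes per animal, sectioned through the nucleus, using identical, unsaturated confocal settings. Working blind, measure mean cytoplasmic intensity, a radial profile, and the ratio of the outer 3 to 5 µm to the interior, and score any aggregates. Simple reduction lowers intensity but leaves the normalized profile unchanged, whereas redistribution changes its shape. Use the mouse as the unit and give the confidence interval for the difference in ratio, so that a negative result is informative.

Hold the five females until you have seen the pilot. If the blocks contain too few antral follicles, prime three with PMSG and fix the ovaries 44 to 48 hours later, alongside controls. Otherwise, use their oocytes for a Western of Triton-soluble and insoluble fractions, piloted on wild type, since MATER could leave the lattices without visibly moving. Keep two in reserve.

If you add whole mounts, stain straight after fixation and permeabilization, with a one-hour primary at room temperature. The timing effect varies between labs, so first check prompt and overnight staining of wild-type oocytes against your sections.

I would skip the tagged construct, which is slow and adds protein to a dosage question. Immunogold is worth its cost only if the reviewer explicitly asks for ultrastructural localization.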